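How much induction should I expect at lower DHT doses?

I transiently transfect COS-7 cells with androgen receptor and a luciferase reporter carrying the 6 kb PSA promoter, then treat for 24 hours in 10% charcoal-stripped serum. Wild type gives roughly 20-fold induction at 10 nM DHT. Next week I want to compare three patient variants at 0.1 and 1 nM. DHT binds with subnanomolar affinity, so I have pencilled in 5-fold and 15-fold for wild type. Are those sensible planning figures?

Plan for about 1-fold, meaning no induction, at 0.1 nM and only 1- to 2-fold at 1 nM.

Your figures assume that transcription follows hormone binding. A reporter's curve depends strongly on its promoter, and it can be much steeper and need far more hormone than affinity suggests. In COS-7 cells, PSA can respond strongly at 10 nM yet be almost silent at 1 nM, so you could end up comparing four baselines. Results from different labs are mixed, and you should check this in your own cells first.

1. Pilot wild type with vehicle and 0.1 to 100 nM DHT, using both PSA and a reporter with two hormone response elements and a TATA box. The latter should respond well at 1 nM and better suits your question. Inspect vehicle signals too, because high background shrinks fold induction.

2. For PSA, include 2, 3 and 5 nM to catch the rise, and 30 and 100 nM to look for the plateau.

3. Fit fold = 1 + (maximum − 1) × c^n / (EC50^n + c^n), where c is concentration, leaving n free. A slope of one cannot fit if baseline-subtracted signal grows more than tenfold over a tenfold dose step.

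4. If low doses look flat, consult a 10 nM control and the tandem reporter run alongside. When both respond, the promoter is the likely explanation.

5. Normalize signals to receptor protein and express them relative to vehicle-treated wild type, which preserves basal differences. Calculate 100 × (variant / wild type − 1) in vehicle and at every responsive dose, since a low-dose loss can become a high-dose gain.

6. Confirm important variants on PSA at doses that activate it, because an effect occasionally reverses between promoters.

Repeat the pilot if you change cells, serum, ligand or receptor level, and do not assume that endogenous genes share this threshold.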